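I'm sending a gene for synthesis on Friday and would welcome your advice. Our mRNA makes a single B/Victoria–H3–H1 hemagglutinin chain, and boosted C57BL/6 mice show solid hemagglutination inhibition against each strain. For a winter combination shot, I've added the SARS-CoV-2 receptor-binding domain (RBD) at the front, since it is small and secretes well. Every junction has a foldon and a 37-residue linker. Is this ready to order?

Move the RBD to the far end, so the signal peptide leads straight into B, followed by H3, H1 and RBD. Even a small antigen in front of B hemagglutinin can depress the B response, and H3 may drop with it. Keep your foldons and long linkers, but don't expect them to make the positions equivalent.

This default comes from sparse mouse data, so confirm full-length secretion and test all three inhibition titers alongside your current vaccine. If potency slips, supply the RBD as a second, co-formulated mRNA.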